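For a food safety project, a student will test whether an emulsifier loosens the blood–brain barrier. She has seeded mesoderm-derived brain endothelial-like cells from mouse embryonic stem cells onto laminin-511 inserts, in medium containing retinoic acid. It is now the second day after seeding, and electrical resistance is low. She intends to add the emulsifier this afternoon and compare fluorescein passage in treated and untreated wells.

These are mouse cells only two days after seeding, so their barrier is still forming.

**1. Why could dosing today mislead her?**
The untreated wells already leak, which could mask damage from the emulsifier. Two days suits many human stem-cell models, but these cells take about a week. Today's low reading does not mean the batch has failed.

**2. When should she dose?**
She should renew the medium daily, including 10 µM retinoic acid, and record (sample resistance − blank resistance) × area. Dosing belongs on the plateau, within days 5–10 and typically on day 7 or 8. On a suitable coating, she can expect roughly 350–400 Ω·cm² and a fluorescein permeability of around 2 × 10⁻⁵ cm/min after filter correction. Those guides come from one line, so she should check them in untreated wells.

**3. Will waiting be enough?**
It may not be, because laminin-511 tends to give about half the resistance of collagen IV/fibronectin. She should coat her next inserts with 80 µg/mL collagen IV and 20 µg/mL fibronectin.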